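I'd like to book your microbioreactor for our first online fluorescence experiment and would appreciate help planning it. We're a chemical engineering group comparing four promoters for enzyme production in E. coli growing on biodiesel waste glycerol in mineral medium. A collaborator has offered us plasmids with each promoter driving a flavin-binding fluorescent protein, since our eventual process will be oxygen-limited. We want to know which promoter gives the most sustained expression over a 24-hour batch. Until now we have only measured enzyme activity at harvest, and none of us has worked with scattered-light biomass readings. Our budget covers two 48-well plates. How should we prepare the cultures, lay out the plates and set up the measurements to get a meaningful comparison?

Ask for iLOV as the reporter. Strongly expressed EcFbFP or PpFbFP can fade in glycerol mineral medium, partly through degradation, mimicking promoter shutdown.

Use the first plate as a pilot, checking that trends match GFP versions in well-aerated wells, and the second for the comparison.

- Request an empty vector control, since cellular flavins fluoresce too.
- Preculture in your glycerol medium, then inoculate at OD600 0.1 with about 10 g/L glycerol and 100 to 200 mM MOPS.
- For the comparison, run five strains, four colonies each, at two fill volumes for contrasting oxygen supply. Use the remaining eight wells for blanks, since crude glycerol can scatter and fluoresce.
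- Read every 15 minutes near 450 nm excitation and 495 nm emission (GFP 485/510), fixing unsaturated gains from the pilot.
- Calibrate scattered light against OD at each volume, keeping shaking constant.

Rank promoters by background-corrected fluorescence gained per hour per biomass, since the reporter can persist after expression stops. Confirm the winner, and any decline GFP doesn't share, by enzyme activity.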